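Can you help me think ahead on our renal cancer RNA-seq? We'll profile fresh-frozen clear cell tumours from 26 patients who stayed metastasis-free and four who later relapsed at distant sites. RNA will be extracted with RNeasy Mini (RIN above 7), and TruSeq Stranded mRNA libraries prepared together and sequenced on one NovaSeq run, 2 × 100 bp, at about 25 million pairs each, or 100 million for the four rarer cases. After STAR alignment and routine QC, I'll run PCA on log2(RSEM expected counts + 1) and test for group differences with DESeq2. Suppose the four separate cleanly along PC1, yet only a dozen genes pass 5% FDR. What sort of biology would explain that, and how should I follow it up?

That pattern most likely reflects sequencing depth, so I wouldn't attach a biological explanation to it. Your four relapse samples have four times as many reads, and the PCA input is not normalised for library size.

RSEM expected counts scale with depth. Fourfold more reads adds about two units on the log2 scale to nearly every reasonably expressed gene, and lifts many weakly expressed genes above zero. A shift in the same direction across thousands of genes is just what PCA picks up, and it could readily dominate PC1 even among heterogeneous tumours. Centring or scaling each gene won't remove it, and neither will preparing and running the libraries together.

DESeq2 estimates size factors and so corrects for that shift. This explains why you could see clean separation alongside only a dozen significant genes. A real programme strong enough to split the groups on PC1 would usually give many more, although four cases provide limited power.

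First, plot PC1 against log library size and look at the loadings, which I expect will mostly share one sign. Then filter out low-count genes and repeat the PCA using DESeq2's variance-stabilising transformation, blind to group. Because depth and outcome coincide completely, also downsample the four to 25 million pairs and rerun both analyses. This removes differences in detection that normalisation can leave behind. If the separation vanishes, depth explains it. If it persists, compare it with stage, grade and tumour purity before linking it to relapse.

The dozen genes may still be real, since the PCA problem doesn't invalidate the DESeq2 test. Check that they survive downsampling and aren't driven by one patient, then test them against time to relapse in an independent cohort. Those genes are where any biological follow-up should begin.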